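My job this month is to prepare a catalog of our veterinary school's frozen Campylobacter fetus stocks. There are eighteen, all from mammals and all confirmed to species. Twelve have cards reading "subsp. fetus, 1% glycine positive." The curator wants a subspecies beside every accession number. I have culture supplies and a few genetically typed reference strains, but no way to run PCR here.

Can I simply copy the cards? Their evidence is too weak, because *venerealis*, intermedius included, can grow in as much as 1.1% glycine. Copying could pass a wrong name to everyone who borrows a vial. Those twelve become "subspecies undetermined; *venerealis* not excluded" until I find where their growth stops.

I'll plate revived stocks in duplicate, from McFarland 1 suspensions, on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine by final volume. They need roughly three days at 36–37°C under microaerobic conditions. The threshold has had little validation, so my references must bear it out: *fetus* should exceed 1.1%, while classical *venerealis* and intermedius should grow without glycine but never above that level.

Only a stock that grows beyond 1.1%, makes H2S in cysteine medium and reduces selenite keeps the name *fetus*. Among those stopping earlier, two positive reactions suggest intermedius and two negatives suggest classical *venerealis*. I'll refer both groups, plus any oddities, for genetic typing. The catalog will show the concentrations and mark each biochemical name as presumptive.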